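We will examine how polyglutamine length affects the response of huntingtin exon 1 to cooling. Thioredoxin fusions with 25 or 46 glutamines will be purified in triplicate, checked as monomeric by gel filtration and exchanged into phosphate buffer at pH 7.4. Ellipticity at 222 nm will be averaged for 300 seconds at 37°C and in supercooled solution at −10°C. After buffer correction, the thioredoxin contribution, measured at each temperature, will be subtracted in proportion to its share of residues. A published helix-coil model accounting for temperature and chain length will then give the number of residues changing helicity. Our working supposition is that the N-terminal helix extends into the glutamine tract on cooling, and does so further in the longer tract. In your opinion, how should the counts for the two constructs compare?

If I imagine these counts turning out wrong despite clean controls, I first suspect the conversion of one wavelength into helical residues. Neither gel filtration nor subtraction can tell me what structure changed. Cooling favours polyproline II in disordered chains, which makes ellipticity at 222 nm more positive and could hide some helix gain. But the proline-rich region is the same in both constructs, so its contribution largely cancels in the comparison, and a temperature-dependent coil baseline absorbs some of the rest. To reverse the ranking, the 21 extra glutamines would need an opposing signal exceeding that of the additional helix. Per residue, helix formation gives a much larger change, so I expect modest errors in the counts with their order intact.

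Next I wonder whether Q46 could associate after its gel filtration check, giving a beta or bundled-helix signal that I would count as monomer folding. This is length-dependent, so it would not cancel. Still, thioredoxin strongly slows aggregation, and the measurements are short. A substantial fraction would have to convert, which seems unlikely in fresh, dilute samples. Recovery of the 37°C signal on rewarming would be a cheap check against lasting aggregation.

I also consider whether thioredoxin behaves differently when fused. It is a very stable fold, measured at both temperatures, and any small mismatch should be similar in both fusions. Weighting by residue share is appropriate for mean residue ellipticities.

So, on your supposition, I expect both constructs to gain helical residues on cooling, with a larger count for Q46 than for Q25. Its ellipticity change, scaled to the whole chain, should be more negative. The counts need not follow the 46:25 ratio, and I would treat them as approximate ensemble averages. They would support length-dependent helix gain, although CD alone cannot locate that helix or show that it grows from the N-terminus.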